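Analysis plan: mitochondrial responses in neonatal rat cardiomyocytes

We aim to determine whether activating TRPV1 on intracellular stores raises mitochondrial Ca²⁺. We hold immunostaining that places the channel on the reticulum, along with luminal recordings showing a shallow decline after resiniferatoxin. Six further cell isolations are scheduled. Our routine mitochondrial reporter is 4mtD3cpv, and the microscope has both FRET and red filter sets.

The primary readout will be mito-R-GECO1 fluorescence. Because SERCA recaptures much of a slow leak, the matrix increment could fall below what 4mtD3cpv resolves. A successful ATP control would not exclude that failure.

The resiniferatoxin dose will be fixed by titration against ER release, extending to 10 µM. Frames will be collected every 5 seconds in Ca²⁺-free buffer with 1 mM EGTA, ending with 1 µM ionomycin.

For each cell, we will compute (F − F₀)/F₀ after background subtraction, where F₀ is the pretreatment mean. We will average the first five minutes after addition, contrast this with time-matched vehicle within each isolation, and report the proportion of responders. Late measurements will not be pooled with these, because 30 minutes of exposure can reverse the sign of the effect.

Attribution to TRPV1 will require suppression by knockdown and by 10 µM 5′-iodoresiniferatoxin, which will also be tested alone. The sensor's advantage is not established in primary cells, so sister coverslips will carry 4mtD3cpv or a matrix pH probe.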